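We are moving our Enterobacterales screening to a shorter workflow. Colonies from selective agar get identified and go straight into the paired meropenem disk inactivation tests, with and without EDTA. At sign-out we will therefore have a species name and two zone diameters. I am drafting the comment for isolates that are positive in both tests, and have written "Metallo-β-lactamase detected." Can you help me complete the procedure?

That comment will usually be right, but two zones cannot guarantee it. The assay uses roughly 500 times the cell density of broth microdilution, so even a susceptible organism with only a chromosomal serine enzyme can consume the meropenem. EDTA may also hold back the bacteria themselves, which looks like metallo-β-lactamase (MBL) inhibition.

Begin by releasing the diameters with "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed; susceptibility and molecular results pending." Ask for interim precautions.

Then order carbapenemase PCR and MICs for carbapenems and ceftazidime-avibactam. Use your original comment when resistance and genotype support it. When everything looks reassuring, suspect a false positive but keep going. IMP-27 producers can have low carbapenem MICs, test susceptible to ceftazidime-avibactam and escape Xpert Carba-R. Your firmest rule should be that precautions remain until inhibitor testing or sequencing is complete.

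For inhibitor testing, include known serine and MBL producers in every run. Repeat the inactivation assay with imipenem and with imipenem-relebactam. A zone that returns with relebactam points to a serine enzyme.

Follow with EDTA under conditions that prevent growth. Prepare two tubes of 400 µL water, one containing 50 mM EDTA, and give each a 10 µL loopful and a meropenem disk. Plate the disks after two hours of incubation. Even serine producers may gain over 5 mm, probably through indicator inhibition, so read against your controls. Also place EDTA and meropenem disks side by side on a lawn of the isolate, where absent synergy counts against an MBL.

Assess density by repeating the assay on twofold dilutions and measuring MICs across 5 × 10^5 to 10^8 CFU/mL. Activity lost within a few dilutions suggests an inoculum effect without excluding a carbapenemase.

Finally, sequence unresolved isolates for IMP variants, GES or IMI, checking read depth for chromosomal β-lactamase amplification.

Evidence for this artifact is limited and these extra assays lack validated cutoffs, so verify them locally with your controls.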